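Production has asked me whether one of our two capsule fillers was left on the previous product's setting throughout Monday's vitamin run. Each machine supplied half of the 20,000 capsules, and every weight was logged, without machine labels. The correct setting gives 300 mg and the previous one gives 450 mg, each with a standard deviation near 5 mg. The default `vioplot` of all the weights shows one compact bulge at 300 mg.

Could this picture be concealing the second setting? A violin loses a real pair of peaks when the groups are close enough for smoothing to fill the shallow valley between them. With default `vioplot`, that is a concern for equal groups around two and a half standard deviations apart, even in a very large sample. For these machines, that would mean settings differing by 12 or 13 mg, and I would then want a dip test and another density plot.

The settings in question differ by 150 mg, which is thirty standard deviations. Had one filler been left unchanged, half of the weights would lie near 450 mg and the violin would have to reach up there. Smoothing spreads observations out locally, and it cannot gather that half into a compact bulge at 300 mg.

So I can read the figure in the ordinary way, with no further analysis. I'll send it to production and tell them that neither machine spent the run on the previous setting.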